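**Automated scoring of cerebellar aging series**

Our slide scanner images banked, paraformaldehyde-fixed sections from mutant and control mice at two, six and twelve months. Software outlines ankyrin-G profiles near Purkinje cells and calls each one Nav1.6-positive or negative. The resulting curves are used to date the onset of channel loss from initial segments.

A segment scored negative may still contain Nav1.6, because paraformaldehyde or weak antibodies can hide it, sometimes unequally between groups.

1. Withhold claims of loss or reduction, since better detection may merge the curves.
2. Repeat the affected ages with glyoxal fixation and an antibody that labels virtually all control segments. Address both, because their separate contributions are unknown.
3. Anchor detection on Kv1.2-positive pinceaux, checking that they persist in every group, because granule layer ankyrin-G confuses identification.
4. Recalculate each animal's positive percentage, and date onset only if the deficit survives.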